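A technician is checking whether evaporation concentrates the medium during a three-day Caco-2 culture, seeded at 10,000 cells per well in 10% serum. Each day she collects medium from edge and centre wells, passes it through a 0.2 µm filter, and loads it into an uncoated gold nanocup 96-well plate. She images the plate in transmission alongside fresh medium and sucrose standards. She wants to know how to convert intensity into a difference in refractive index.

Intensity follows refractive index near the gold. When cells supply that signal, weak adhesion and light seeding reduce it, which motivates 100 µg/mL polyethyleneimine and 20,000 cells per well, although that benefit varies between labs and needs checking. Here the samples are filtered, so nothing has to attach, and the liquid itself fills the sensing zone. The uncoated plate is appropriate. For small changes, ΔI = S × Δn, where S is the slope from the sucrose standards. Therefore Δn = (sample intensity − fresh medium intensity)/S. Compare edge and centre samples at equal temperature and time after loading.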